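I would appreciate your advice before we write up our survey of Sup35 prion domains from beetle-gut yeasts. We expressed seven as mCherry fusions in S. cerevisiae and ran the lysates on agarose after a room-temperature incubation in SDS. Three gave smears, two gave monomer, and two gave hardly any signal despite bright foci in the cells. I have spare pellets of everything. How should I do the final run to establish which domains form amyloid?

Rerun all seven with and without boiling before calling any negative. Some amyloids enter agarose only after being boiled, so both your faint samples and your monomer-only samples could contain polymers you have not yet seen.

1. Lyse the pellets and clear at just 1,600 g for 10 minutes, since harder spins can remove large aggregates. Prepare a known heat-sensitive amyloid and a soluble control alongside.
2. Add Tris-acetate-EDTA sample buffer with glycerol, giving final concentrations of 1% SDS and 50 mM DTT.
3. Split every sample. Incubate one tube at room temperature and its partner in boiling water for about 7 minutes. Keep both, because boiling destroys the signal from ordinary amyloids.
4. Load partners in adjacent lanes of a 1.8% agarose gel with 0.1% SDS. Leave the wells attached for transfer.
5. Verify that the boiled amyloid control became monomer. Otherwise, surviving smears might reflect poor heating.
6. Count a smear in either partner as evidence of amyloid. This is the step that matters most. A smear lost on boiling is the conventional result, while one that survives or appears only after boiling indicates a heat-resistant form. Insisting on collapse would exclude your most stable candidates.
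7. Report monomer alone in both lanes as no amyloid detected in this strain at this expression level, since some domains need a resident prion to nucleate. If nothing migrates in either lane, examine expression, the clearing pellet and transfer before scoring.
8. Check positives in cells for assemblies that stain with thioflavin T and survive 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. Use both tests, because gel-like condensates can also withstand hexanediol.

Heat probably lets very large assemblies migrate by breaking them into smaller polymers, but that is unproven, and evidence for the behavior itself is sparse. Your paired lanes will show whether it applies to any of these domains.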